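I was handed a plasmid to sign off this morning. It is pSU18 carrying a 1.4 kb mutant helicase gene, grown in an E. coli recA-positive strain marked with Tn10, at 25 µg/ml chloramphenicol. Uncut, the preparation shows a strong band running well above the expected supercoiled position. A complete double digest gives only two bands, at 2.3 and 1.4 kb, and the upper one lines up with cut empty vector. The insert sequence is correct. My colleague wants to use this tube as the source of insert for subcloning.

An apparently oversized cat plasmid with a mutant ATPase makes me think of IS10. In a host like this, routine chloramphenicol can select for that element upstream of cat when the insert is a burden. If that had happened, I would restart from a clean clone at about 10 µg/ml.

But it would have added 1.3 kb to the backbone. I would see a 3.6 kb band, or unexpected fragments if the enzymes cut within the element. This backbone is 2.3 kb, matches the empty vector, and has no extra band beside it. A species abundant enough to give that strong uncut band could not hide in the digest, so IS10 does not explain it.

The usual reading holds. The slow band is most likely a dimer or nicked circle, both of which give normal fragments when cut, and multimers are common in recA-positive hosts. Neither harms the insert.

I will approve the tube. We can digest it, gel-purify the 1.4 kb fragment and ligate as planned, with no need to regrow anything.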